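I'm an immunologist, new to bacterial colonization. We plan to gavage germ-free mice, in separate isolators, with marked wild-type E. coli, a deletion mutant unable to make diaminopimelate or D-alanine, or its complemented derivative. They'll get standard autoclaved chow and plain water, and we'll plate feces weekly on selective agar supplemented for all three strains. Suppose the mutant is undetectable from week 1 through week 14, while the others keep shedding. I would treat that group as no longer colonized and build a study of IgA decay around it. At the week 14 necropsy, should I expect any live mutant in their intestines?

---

This mutant needs two separate building blocks for its cell wall, and cells that try to grow without them lyse. For it to persist, something in the gut would have to supply both. Mouse tissues don't make diaminopimelate, and the usual source of both compounds, other bacteria, is absent. Autoclaved chow might hold traces from dead microbes, but I doubt there would be enough in usable form to offset continual washout.

Could the inoculum feed itself? At high density, dying cells might release wall material that their neighbours recycle. That could prolong survival just after gavage, but with no new synthesis the pool shrinks as the gut empties. It can't plausibly last fourteen weeks.

Next I wonder about genetic escape. Deletions don't simply revert, and separate isolators keep out strains that could donate genes or nutrients. A suppressor would have to overcome both requirements, and any that did should expand in an empty intestine and show up in feces.

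Could the plates be missing survivors? They are supplemented, so the auxotrophy itself shouldn't hide them, assuming the inoculum grows on that same agar. A dormant or wall-deficient pocket is conceivable, but mucus and epithelium turn over within days, and a replicating reservoir would probably have shed at some point in fourteen samplings. Continued shedding by the complemented strain also ties the loss to the intended defect.

So I would expect no live mutant at necropsy, with high confidence, and would go ahead with the IgA study. For confirmation, I would enrich cecal contents and homogenized intestinal tissue in broth containing both supplements, which detects fewer cells than direct plating. Since weekly sampling only places clearance somewhere within the first week, I would also plate daily after the last gavage to set the starting point of the decay curve.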